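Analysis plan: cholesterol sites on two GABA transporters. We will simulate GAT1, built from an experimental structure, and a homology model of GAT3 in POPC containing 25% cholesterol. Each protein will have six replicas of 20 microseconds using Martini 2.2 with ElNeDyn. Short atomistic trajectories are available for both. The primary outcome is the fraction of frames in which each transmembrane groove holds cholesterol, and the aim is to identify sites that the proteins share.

Occupancy arises as cholesterol samples a surface shaped by side chains, which the backbone network does not hold in place. An inward residue can rotate outward and change binding considerably despite stable RMSD and matching replicas. Orientation checks will therefore precede production.

1. For bulky residues in or beside each groove, we will measure x, the distance from the outermost bead to a core backbone bead, in the mapped reference and a three-microsecond pilot.
2. Persistent lipid exposure will count as artificial where experimental structures and atomistic trajectories consistently show an inward orientation. The GAT3 model alone is weaker evidence.
3. Only those residues will receive V = ½k(x − x₀)², with x₀ from the reference and initial k ≈ RT/σ², where σ is the atomistic standard deviation. Equivalent positions will be treated consistently.
4. Runs will restart from the reference orientation, with restraints active through equilibration and all of production.

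We will verify x, report restrained and unrestrained occupancies, and check that distant sites barely move. Evidence for this artifact is limited to one residue position, so the pilot will determine whether any restraint is needed.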